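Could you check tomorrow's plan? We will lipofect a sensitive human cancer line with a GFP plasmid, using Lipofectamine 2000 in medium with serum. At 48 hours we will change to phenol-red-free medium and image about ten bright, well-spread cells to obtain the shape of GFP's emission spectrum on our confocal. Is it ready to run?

Background from phenol red would be the usual concern, but your imaging medium has none. More interesting is that you load living cells with foreign material before measuring them, and cells can react strongly to such treatment. Lipofection can set off caspase-dependent apoptosis, which may well remove much of your culture. When yield matters, a pan-caspase inhibitor such as Q-VD-OPh, added just beforehand and left in, can improve survival and the share of cells expressing.

For that loss to mislead you, however, your answer would have to depend on how many cells survive or express. You need a spectral shape from ten cells, and that is set by the fluorescent protein and your optics. Even a depleted well should offer plenty. Go ahead with the ordinary transfection, choose your ten cells, subtract background and average their normalized spectra.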